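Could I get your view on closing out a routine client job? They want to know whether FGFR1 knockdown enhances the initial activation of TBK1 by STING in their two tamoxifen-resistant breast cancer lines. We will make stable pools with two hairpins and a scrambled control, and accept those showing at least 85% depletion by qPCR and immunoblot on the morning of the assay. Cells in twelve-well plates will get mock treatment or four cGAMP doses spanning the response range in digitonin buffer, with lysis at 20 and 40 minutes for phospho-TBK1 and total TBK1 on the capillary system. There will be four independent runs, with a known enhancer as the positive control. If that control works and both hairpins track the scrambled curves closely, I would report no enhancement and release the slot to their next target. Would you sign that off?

The main way you could miss enhancement is by driving STING so hard, or waiting so long, that control and knockdown cells both reach maximal TBK1 phosphorylation. Your design deals with that well. Four doses spanning the response range include conditions with room for an increase, and lysis at 20 and 40 minutes should catch either a faster rise or a larger early response. A brief difference outside those times is possible, but I would not expect a substantial change in initial activation to leave every curve untouched.

Digitonin largely removes cGAMP uptake as a bottleneck, so transporter differences are unlikely to conceal an effect. Resistant breast cancer lines can have little STING, but a measurable dose response would show that yours have enough. The known enhancer then demonstrates that the cells and the capillary assay can register more signal, which is what makes a negative result persuasive. Total TBK1 and mock wells cover changes in abundance and baseline activity.

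You could also be misled if the remaining FGFR1 were sufficient to restrain the pathway, or if the stable pools had adapted to its loss. I cannot exclude either, but the client asked about knockdown, and two hairpins each giving at least 85% depletion on the day are a fair test of that. A knockout or acute inhibitor would answer a somewhat different question. Off-target effects that happen to cancel a real enhancement with both hairpins, in both lines, seem remote, and four independent runs should reveal whether the agreement is reproducible.

Yes, I would sign it off without further experiments. If the enhancer works and the curves track closely, report that FGFR1 knockdown produced no detectable enhancement of cGAMP-induced TBK1 phosphorylation at 20 or 40 minutes in these two lines, and release the slot.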